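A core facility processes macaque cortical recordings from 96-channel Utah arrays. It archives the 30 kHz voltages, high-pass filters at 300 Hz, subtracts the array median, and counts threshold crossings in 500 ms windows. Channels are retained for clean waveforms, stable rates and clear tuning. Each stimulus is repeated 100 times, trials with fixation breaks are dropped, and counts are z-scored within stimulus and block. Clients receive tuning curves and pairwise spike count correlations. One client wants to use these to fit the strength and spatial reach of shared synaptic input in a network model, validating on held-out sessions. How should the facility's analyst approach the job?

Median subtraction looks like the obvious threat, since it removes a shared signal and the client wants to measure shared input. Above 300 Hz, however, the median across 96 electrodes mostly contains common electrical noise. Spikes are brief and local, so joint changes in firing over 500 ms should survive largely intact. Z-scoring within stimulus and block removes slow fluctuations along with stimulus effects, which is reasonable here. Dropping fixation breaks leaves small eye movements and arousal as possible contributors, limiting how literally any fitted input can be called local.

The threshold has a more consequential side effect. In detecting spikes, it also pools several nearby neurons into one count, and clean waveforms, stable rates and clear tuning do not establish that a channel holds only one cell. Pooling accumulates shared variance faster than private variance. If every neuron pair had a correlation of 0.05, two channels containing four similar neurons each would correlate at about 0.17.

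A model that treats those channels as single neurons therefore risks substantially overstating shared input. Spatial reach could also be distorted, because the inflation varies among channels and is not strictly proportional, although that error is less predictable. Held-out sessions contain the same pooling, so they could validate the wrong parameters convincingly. Before blaming pooling alone, it is worth asking whether the detection errors on different electrodes are independent. A threshold responds to background voltage as well as spikes, and the median takes out only the array-wide part of that background. Anything shared regionally could produce simultaneous crossings on nearby channels, which the model would mistake for local common input. This is only a possibility so far, but it predicts something testable, namely too many events coinciding within a fraction of a millisecond.

The job should start with a count of coincidences within ±0.5 ms, plotted against electrode distance. A partner firing at 20 spikes per second gives about 2% by chance. If many pairs lie well above chance, the analyst should whiten the archived signals across channels, estimating the covariance with spikes excluded, then redetect and see that coincidences fall without a large loss of spikes. Sorting can follow to deal with pooling, and both fitting and validation should use correlations that have passed this timing check.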